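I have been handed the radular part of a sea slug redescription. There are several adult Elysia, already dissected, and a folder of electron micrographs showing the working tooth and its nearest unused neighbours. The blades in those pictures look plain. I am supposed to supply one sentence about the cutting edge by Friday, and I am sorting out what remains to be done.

None of these pictures covers the descending limb. I cannot dismiss it as worn, since old teeth may show denticles even when the working tooth is smooth. I will return to the scanning electron microscope and follow both limbs completely, tilting before I accept any smooth edge. Each fully formed tooth gets a position and a score of denticulate, smooth or unscorable.

Mixed radulae are poorly documented, so I will check every adult. If I find one, my sentence becomes "smooth or finely denticulate within one radula", and this character cannot separate species alone.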